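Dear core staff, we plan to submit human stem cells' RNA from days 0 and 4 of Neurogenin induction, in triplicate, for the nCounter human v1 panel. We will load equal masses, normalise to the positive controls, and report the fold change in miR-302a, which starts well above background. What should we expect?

Dear colleague, any method that captures many sequences at once may shortchange some, much as cloning a balanced DNA pool can unaccountably leave designs missing. This misleads when you compare different sequences or divide by their total.

Our panel can miss miR-124 even when qRT-PCR indicates that it dominates induced neurons. For composition, you would assay expected miRNAs by qPCR, estimate missing counts from anchors measured on both platforms, and recompute the shares.

It may well be missed in your samples too. However, you are comparing miR-302a with itself, scaled to the controls, so miR-124 never enters the calculation. Submit as planned, divide the day 4 counts by those for day 0, and expect this stem cell miRNA to fall.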